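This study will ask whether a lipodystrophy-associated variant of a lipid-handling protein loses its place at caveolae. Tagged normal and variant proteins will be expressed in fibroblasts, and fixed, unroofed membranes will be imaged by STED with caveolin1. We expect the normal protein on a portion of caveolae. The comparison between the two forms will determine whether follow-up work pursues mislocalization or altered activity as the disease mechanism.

Equal overlap will not be taken to mean equal localization. On such membranes, tagged EHBP1 at curved caveolae and at least one overexpressed dynamin2 mutant concentrated at clathrin sites both overlap close to 20% of caveolae. Our variant could likewise change address with little change in score.

Both forms will be imaged with clathrin in a third channel, using Thermo Fisher heavy chain antibody MA1-065 at 1:2000. For each form, several hundred caveolae from several cells will be scored singly, with a trial exclusion distance of 150 nm from clathrin, edge to edge. We will subtract the overlap of caveola-free patches matched in area and clathrin distance, then compare the two excesses.

A form without clear excess will be reported as undetectable at caveolae away from clathrin, with its overlap near clathrin uninterpreted. Confirmation will use endogenous staining in control and variant-carrying fibroblasts, correlating STED with platinum replica electron microscopy.

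We will pursue loss from caveolae only if the normal protein is confirmed there and the variant shows less association by both approaches.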